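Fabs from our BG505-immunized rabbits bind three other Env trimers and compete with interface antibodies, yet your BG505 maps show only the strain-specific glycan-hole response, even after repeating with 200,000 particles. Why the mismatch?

Most likely the interface Fabs are subdominant. Maps on the immunogen alone can miss such responses, even with plenty of particles. I'd check these in order:

1. Map each rabbit on the best-binding native-like heterologous trimer, using 15 µg with 0.5 to 1 mg Fab. The strain-specific response drops out, which may expose conserved sites. Combine the epitopes from both probes, treating negatives as "not detected with these probes."
2. The Fabs may break BG505 apart. Compare SEC after 30 minutes and overnight incubation, staining the later fractions too. If decorated protomers appear, use the short incubation or a lightly crosslinked trimer that still binds interface monoclonals.
3. Weak Fabs may fall off during SEC. Try fixing the complexes first, or diluting and staining immediately without SEC.
4. Competition may be indirect, or the binding assays may be detecting non-native Env. Repeat them on captured, verified native trimers, including an interface mutant.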